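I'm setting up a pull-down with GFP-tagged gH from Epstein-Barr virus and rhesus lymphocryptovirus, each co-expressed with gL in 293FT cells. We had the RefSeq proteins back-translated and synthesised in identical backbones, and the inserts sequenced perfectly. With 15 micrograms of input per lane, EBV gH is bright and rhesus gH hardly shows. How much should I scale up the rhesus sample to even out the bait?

Most people would add lysate until the bands match, but that would give you more faulty bait. The rhesus RefSeq sequence was probably misassembled around residue 614. It stays in frame, yet lacks a cysteine and expresses badly, however similar your constructs look.

Take the independent long-read sequence of that strain and compare the translations position by position, with other gH homologues as guides. Replace the discrepant stretch with the resequenced one. Then titrate old, repaired and EBV lysates on one unsaturated blot, normalising to total protein. Choose your inputs from that, since some difference may remain.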